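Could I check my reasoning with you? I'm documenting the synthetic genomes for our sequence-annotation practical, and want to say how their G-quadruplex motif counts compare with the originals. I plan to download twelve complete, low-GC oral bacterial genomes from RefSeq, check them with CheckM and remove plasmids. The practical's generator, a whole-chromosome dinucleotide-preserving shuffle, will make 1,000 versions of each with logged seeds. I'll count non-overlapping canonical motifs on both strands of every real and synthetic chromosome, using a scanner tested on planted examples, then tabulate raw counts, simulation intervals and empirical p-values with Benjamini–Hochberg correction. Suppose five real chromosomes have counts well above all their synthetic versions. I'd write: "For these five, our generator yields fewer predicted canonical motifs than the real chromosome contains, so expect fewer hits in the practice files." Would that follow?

It helps to put a real chromosome beside its shuffle and see what has changed. Length, base composition and dinucleotide counts are preserved, while codon structure, repeats, longer words and local variation in GC content and strand skew are lost. Canonical motifs need four nearby runs of guanines, so their frequency is very sensitive to local composition. A few G-rich regions in a low-GC genome could produce an excess without any selection for quadruplexes.

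That would trouble us if the sentence claimed biological function or evolutionary enrichment. But it says only that this generator produces fewer predicted motifs than the originals contain. The shuffled sequences are the very material being documented, so whatever the shuffle destroys is a legitimate part of the explanation. Substituting a codon-aware or windowed shuffle would describe files the students never receive.

Could the counting itself create the gap? We use the same tested scanner, both strands and the same overlap rule on sequences of equal length. Plasmids are removed before shuffling, so they contribute to neither side. A motif spanning the join of a circular chromosome might be missed, but that could hardly explain a large difference. Low counts can give many ties, yet these five lie well above every simulation, and the raw counts will show the size of the gap.

We should also check that 1,000 shuffles give enough resolution. Exceeding them all gives a one-sided empirical p-value of about 0.001, and five such results among twelve give adjusted values of about 0.0024. Singling out those five would mislead if we generalised to the other seven, but the wording explicitly avoids that.

I am very confident that the conclusion would follow, with little risk of misleading students about what their practice files contain. Go ahead as planned and keep the sentence as written.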